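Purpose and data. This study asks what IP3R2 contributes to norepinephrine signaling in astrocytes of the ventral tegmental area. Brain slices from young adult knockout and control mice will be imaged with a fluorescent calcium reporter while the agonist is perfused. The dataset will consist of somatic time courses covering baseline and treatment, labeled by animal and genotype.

Stage one will verify that controls respond to 10 μM norepinephrine. Activation can be almost universal, but it varies between labs for unknown reasons, and without it genotype comparisons will stop.

Stage two will compare waveform, greatest ΔF/F0 and integrated signal across the minute following onset, referenced to pretreatment fluorescence. Scoring cells as simply active or silent could miss the effect, since knockouts may mostly remain active, trading large oscillations for a sustained elevation about two thirds lower. Because this pattern is not widely established, we will test it locally.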